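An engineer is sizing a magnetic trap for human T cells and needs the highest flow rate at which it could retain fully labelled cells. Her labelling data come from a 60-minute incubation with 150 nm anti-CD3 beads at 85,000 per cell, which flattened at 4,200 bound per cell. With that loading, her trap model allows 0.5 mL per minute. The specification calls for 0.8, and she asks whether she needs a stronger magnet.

In a given field, magnetic force is proportional to the bead count N. Balancing it against viscous drag makes drift speed roughly proportional to N, while time in the trap varies inversely with flow Q. Hence Qmax ≈ 0.5 × N/4,200 mL per minute, and she needs about 6,700 beads per cell.

Now consider what set N. If a fraction f of the dose D binds well, uptake ends near the smaller of fD and the true capacity. A flat curve with 95% of beads free can therefore reflect exhausted good binders, with capacity around twice as high. Each fresh dose supplies another fD until the surface fills. This mechanism is plausible but unverified, so she must measure the gain.

She should run one to five 30-minute rounds at 4°C, pelleting at 300 × g for 10 minutes and replacing the beads between rounds. She should then wash twice and assay iron, with antigen-negative cells showing background. The loading that further rounds cannot raise is her N. If it comfortably exceeds 6,700, her model allows the existing magnet.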